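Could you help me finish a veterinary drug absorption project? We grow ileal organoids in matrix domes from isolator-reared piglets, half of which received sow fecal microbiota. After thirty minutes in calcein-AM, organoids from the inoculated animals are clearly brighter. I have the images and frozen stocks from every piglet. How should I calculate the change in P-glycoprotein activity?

Thaw those stocks, since your images cannot show which piglets pump more. Microbes can raise dye-activating carboxylesterases alongside P-glycoprotein, brightening cells despite extra pumps, and inward-facing pumps leave their cargo inside the organoid. The limited evidence comes from mice, so test calcein-AM hydrolysis in protein-matched piglet lysates.

Seed each animal's cells on inserts and confirm polarity and tight barriers. Follow rhodamine 123 in both directions, with and without tariquidar. Permeability equals linear transport rate divided by area and starting donor concentration. Compare how far tariquidar lowers each group's secretory-to-absorptive permeability ratio.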